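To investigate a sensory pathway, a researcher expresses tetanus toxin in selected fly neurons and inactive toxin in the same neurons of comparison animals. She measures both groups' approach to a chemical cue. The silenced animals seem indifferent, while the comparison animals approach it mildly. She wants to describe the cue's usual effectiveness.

**1. What is the usual reading, and what is wrong with it?**

Most would call the cue weak, taking the comparison animals as normal. Yet inactive toxin alone can dampen responses.

**2. How can she find the normal response?**

She should test genetically matched animals expressing no toxin beside both groups and use their mean. If the inactive-toxin animals fall between the others, she should describe them as intermediate.

**3. What can she say meanwhile?**

Animals expressing inactive toxin approach mildly. Normal approach might be similar or stronger, and remains unmeasured.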